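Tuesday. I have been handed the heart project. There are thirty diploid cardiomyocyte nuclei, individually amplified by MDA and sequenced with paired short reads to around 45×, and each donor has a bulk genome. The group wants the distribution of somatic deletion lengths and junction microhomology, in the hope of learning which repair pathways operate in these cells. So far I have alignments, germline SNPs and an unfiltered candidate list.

Any chimeras I keep will masquerade as repair products, so I need linkage to heterozygous SNPs. My instinct is to demand spotless linkage, but mapping and clipping mistakes disguise deletion reads as reference. I would sacrifice nearly a third of the real junctions.

After relabeling reads against the breakpoint consensus, I'll accept two or more supporting reads with at most one dissenter on that haplotype. Any support on the other haplotype disqualifies the site. I'll also screen against bulk, inverted pairs and retained internal heterozygosity.

What stops the additional artifacts? They should thin out as support rises, while the true rate stays flat. For each nucleus I'll divide candidates with c supporting reads by positions with c phaseable reads, then fit k1 + k2·exp(−k3(c−2)), keeping all parameters nonnegative. My cutoff is the first c where the exponential term, summed from there upward, is under 10% of the summed rate. Nuclei that won't fit or show no decay are out.

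Only then will I plot the spectrum. Kilobase events stay provisional, particularly homologous ones, because evidence at that size is thin. I'll inspect their internal depth.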